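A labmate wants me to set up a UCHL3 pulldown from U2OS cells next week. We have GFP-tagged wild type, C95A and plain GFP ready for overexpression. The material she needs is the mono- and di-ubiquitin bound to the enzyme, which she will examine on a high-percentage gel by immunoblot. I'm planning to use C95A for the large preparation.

Would the mutant cost me anything? It could if I were hunting new substrates, since C95A fails to recover Ku80, an in vitro substrate that wild type binds in these cells. But she wants the bound ubiquitin itself. C95A pulls down both mono- and di-ubiquitin, and wild type doesn't, so the mutant is exactly the bait for this job.

I'll scale up C95A, process plain GFP alongside for background, and blot the eluates for ubiquitin and for GFP to confirm bait recovery.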